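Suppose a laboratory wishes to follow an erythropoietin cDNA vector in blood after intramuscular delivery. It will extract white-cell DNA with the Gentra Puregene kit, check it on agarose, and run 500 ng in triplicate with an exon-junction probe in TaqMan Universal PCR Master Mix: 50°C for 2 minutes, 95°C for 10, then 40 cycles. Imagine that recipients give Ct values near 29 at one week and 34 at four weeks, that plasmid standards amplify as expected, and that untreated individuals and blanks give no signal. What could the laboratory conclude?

The obvious reading is that vector DNA is present in the recipients' white-cell fraction and declines between one and four weeks. The probe spans a junction that an intron interrupts in the genomic gene, so it distinguishes the cDNA from the recipient's own copies. With equal DNA input and near-ideal efficiency, five cycles correspond to roughly a 30-fold fall.

Spliced endogenous erythropoietin mRNA carries the same junction, so could RNA left in the preparation be responsible? It would have to be present in useful amounts, survive extraction and be copied into DNA. Erythropoietin is made mainly in the kidney, and white cells contain little if any of its transcript. The reaction also has no reverse transcriptase. The 50°C hold is for uracil-N-glycosylase to destroy carried-over amplicons, and the hot-start Taq polymerase copies RNA very poorly even once activated. Finally, untreated individuals would have the same endogenous transcript, yet their samples give no signal. Residual mRNA therefore cannot plausibly explain these Ct values.

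The straightforward reading holds. The laboratory can conclude that vector sequence is detectable in white-cell DNA at both times and falls roughly 30-fold over the three weeks, with the later value less precise because it represents few copies. The plasmid standards will convert these values to copies per 500 ng of DNA.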